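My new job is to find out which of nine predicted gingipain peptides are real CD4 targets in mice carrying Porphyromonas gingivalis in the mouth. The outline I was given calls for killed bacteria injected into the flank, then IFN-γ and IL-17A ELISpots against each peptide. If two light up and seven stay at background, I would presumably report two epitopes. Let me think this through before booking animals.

Those seven would still be candidates. Injecting whole P. gingivalis subcutaneously can leave peptide recall negative for an epitope that T cells do see during oral colonization. The support is just one gingipain epitope, without a check that priming worked, but that is the very protein family I am screening.

So I should expand the cells with the peptides themselves. All nine fit in one subcutaneous pool, at 100 µg apiece with 25 µg LPS in incomplete Freund's adjuvant. On day 12, I will test purified CD4 cells, with irradiated splenocytes, against three-peptide subpools and separately against killed bacteria, with medium and ConA as controls.

I need the bacterial wells because synthetic peptide can slip straight onto class II, whereas gingipain has to be taken up and digested. If both recalls work, fresh mice get the positive subpool so that I can test single peptides and bacteria. Double positives then go to tetramer enrichment in colonized and sham mice.

Today I will book one peptide-pool group and one adjuvant-only group.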